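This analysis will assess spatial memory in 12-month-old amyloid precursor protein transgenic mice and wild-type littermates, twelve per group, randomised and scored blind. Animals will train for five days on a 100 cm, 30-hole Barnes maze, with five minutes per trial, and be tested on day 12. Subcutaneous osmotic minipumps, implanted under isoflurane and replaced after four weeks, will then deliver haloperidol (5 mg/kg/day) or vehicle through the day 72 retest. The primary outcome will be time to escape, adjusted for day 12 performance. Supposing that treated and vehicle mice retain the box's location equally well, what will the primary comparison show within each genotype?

Haloperidol will still be infusing at retest, and 5 mg/kg/day is ample for strong D2 blockade, which slows movement and its initiation in mice. Tolerance over two months is unlikely to be complete. Only treated animals carry this handicap, and adjusting for the drug-free day 12 test cannot remove it. We therefore expect longer escape times with haloperidol in both genotypes despite equal retention, possibly with some mice reaching the five-minute limit. That difference will not be read as memory loss. We will record speed and immobility, judge memory by errors before the first target visit and the proportion of visits near the target, and retest after washout.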